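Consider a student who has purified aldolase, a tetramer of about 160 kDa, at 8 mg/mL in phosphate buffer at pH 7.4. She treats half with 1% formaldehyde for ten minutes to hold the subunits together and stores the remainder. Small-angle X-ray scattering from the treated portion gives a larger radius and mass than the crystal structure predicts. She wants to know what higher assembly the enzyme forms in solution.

Before modeling a larger particle, she must ask whether she created it. A formaldehyde dose that suits cells can aggregate a purified enzyme in the time she allowed. She should measure the stored portion and overlay the buffer-subtracted curves. Additional treated signal at q below roughly 0.5 nm⁻¹ implicates the fixative, whereas preexisting oligomers would contribute to both curves.

The remedy is to start again with the amine-reactive linker BS³, which has little effect on scattering at 1-10 mM over periods up to an hour. Multiplying reagent concentration (mM) by protein mass (kDa) and dividing by protein concentration (mg/mL) gives the molar excess, so 1 mM provides 20 molecules per tetramer. She adds it freshly dissolved, withdraws samples around the 30-minute mark and quenches each in 50 mM Tris, pH 8. She keeps the earliest that shows sufficient linkage on a denaturing gel and still scatters like the control.

Were formaldehyde obligatory, 0.1% would largely preserve the curve for about 20 minutes before quenching in 500 mM Tris, pH 8. Few proteins underpin these limits, so each new one needs its own overlay. Activity requires a separate assay, as it can fall by up to half despite an unchanged shape.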